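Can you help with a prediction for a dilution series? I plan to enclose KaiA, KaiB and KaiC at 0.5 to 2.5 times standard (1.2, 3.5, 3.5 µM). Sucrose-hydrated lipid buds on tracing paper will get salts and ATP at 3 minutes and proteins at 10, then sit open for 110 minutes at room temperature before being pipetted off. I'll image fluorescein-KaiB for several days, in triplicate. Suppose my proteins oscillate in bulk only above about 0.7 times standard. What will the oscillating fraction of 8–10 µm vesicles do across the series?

The proteins enter by diffusion while the buds are still open, so each vesicle closes with its own concentrations. Could size-dependent filling distort the result? It would matter most if you compared small vesicles with large ones, but you are comparing one narrow size class, loaded identically throughout. Any proportional loading bias is shared across the series, and 110 minutes is long compared with the seconds a protein needs to diffuse 10 µm, although narrow necks slow entry.

Expect the oscillating fraction to rise with concentration. It should be near zero at 0.5 times standard, become appreciable around 0.75 to 1 times, and level off towards 2 to 2.5 times, probably with most vesicles oscillating.

The rise will be more gradual than the bulk threshold, because each vesicle needs enough of all three proteins in workable ratios. Near 0.7 times, many will fall short, while higher loading gives them a margin. Poorly filled vesicles can keep the plateau below 100%, and any protein lost to the membrane would shift the midpoint upward.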